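When a blocker alters two processes that feed one measurement, we tend to credit everything to the one on the label. Take drugs that stop cells from engulfing DNA nanoparticles. They can also, for unexplained reasons, leave fewer particles attached outside. Less gets in, and we overrate the entry route that we meant to block.

The error can even change a result's sign. Give cultured neurons a chloride channel blocker, and their chloride may go up. The drug makes the cell's interior less negative, which probably draws chloride through whatever routes remain open. In neither case has the rest of the cell held still.

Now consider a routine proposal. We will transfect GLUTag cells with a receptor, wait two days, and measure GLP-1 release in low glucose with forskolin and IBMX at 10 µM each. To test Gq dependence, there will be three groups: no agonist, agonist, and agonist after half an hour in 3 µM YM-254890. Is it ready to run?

Notice that the blocker appears only alongside the thing it is supposed to block. Any effect on the underlying response will therefore be invisible as a separate effect. For attachment or voltage, read stimulated secretion. If that falls, a stimulatory receptor looks Gq-dependent, while rescue from an inhibitory receptor is hidden.

The analogy only tells us to look, but for GLUTag cells the answer is known. YM strongly suppresses forskolin/IBMX-driven release at 3 µM, and some suppression remains at 100 nM. We don't know why.

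So revise the plan. Drive secretion with 300 nM PMA, which acts downstream of Gq and is unaffected. Titrate YM against agonist-evoked calcium, beginning near 100 nM. Give every condition, including basal and PMA alone, a vehicle and a YM version, and repeat them in control cells. Check that PMA is spared and still reveals the receptor, then compare the agonist's percentage effects.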